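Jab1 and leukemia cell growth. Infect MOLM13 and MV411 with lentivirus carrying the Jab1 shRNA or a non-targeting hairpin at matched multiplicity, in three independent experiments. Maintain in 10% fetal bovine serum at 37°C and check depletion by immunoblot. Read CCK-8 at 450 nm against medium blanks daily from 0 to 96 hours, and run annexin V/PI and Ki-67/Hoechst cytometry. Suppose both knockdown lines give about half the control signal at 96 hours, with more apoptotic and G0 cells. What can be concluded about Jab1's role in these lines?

Your CCK-8 number starts as cellular reducing power, which converts WST-8 into a soluble formazan that stays in the well. Nothing is washed away, and the blank removes the medium's contribution, so half the signal means fewer viable cells, less metabolism per cell, or both. Metabolism alone would have to halve to explain the result, which is unlikely when cytometry independently shows more death and less cycling. Washing for cytometry tends to lose fragile dead cells, understating apoptosis. Dying cells can also lose Ki-67, so exclude sub-G1 events from the G0 gate.

Further upstream, the hairpin could silence other transcripts, or the infection could stress the cells. The non-targeting virus at matched multiplicity accounts for infection and general hairpin load. It doesn't cover sequence-specific targets, which both lines could share. However, an unintended target would have to produce most of the phenotype while confirmed Jab1 depletion did little. Jab1 is the catalytic subunit of the COP9 signalosome, which regulates the cullin ligases governing cell cycle and survival proteins, so its loss is much the likelier cause. A second hairpin or resistant cDNA would make that attribution firm.

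You can reasonably conclude that Jab1 supports growth of MOLM13 and MV411 in culture, with its depletion both increasing apoptosis and shifting cells out of cycle. Report the effect as roughly half the viable-cell signal at 96 hours. These data don't identify the downstream pathway or show that the dependence is specific to leukemia.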